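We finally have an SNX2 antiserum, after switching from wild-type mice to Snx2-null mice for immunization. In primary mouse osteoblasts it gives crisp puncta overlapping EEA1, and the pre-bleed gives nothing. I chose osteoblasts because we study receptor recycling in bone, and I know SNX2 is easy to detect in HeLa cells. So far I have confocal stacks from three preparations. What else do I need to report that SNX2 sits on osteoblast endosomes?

First find out whether your osteoblasts contain SNX2, since a human line cannot tell you that. If it is scarce, its endosomal paralog SNX1 could supply all the puncta. Your immunized mice expressed SNX1, but tolerance can fail, and the pre-bleed predates any antibodies that immunization induced.

1. Blot your osteoblasts beside an SNX2-rich mouse tissue, probing for SNX2 and its relatives. Compare 25 µg of lysate with roughly 2–8 ng of purified standards, adjusted to bracket the bands.

2. Test the serum on tissue expressing both proteins. A true SNX2 band disappears in the Snx2 knockout. An SNX1 band survives there, fades in Snx1 heterozygotes and disappears in Snx1 knockouts.

3. Stain wild-type osteoblasts alongside each knockout or verified knockdown, because fixed cells may behave differently from blots. Puncta that survive SNX2 loss and disappear with SNX1 belong to SNX1.

4. If needed, adsorb against purified SNX1 and retest. Change cells if SNX2 is undetectable.

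For now, your images establish only that the serum labels endosomes.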